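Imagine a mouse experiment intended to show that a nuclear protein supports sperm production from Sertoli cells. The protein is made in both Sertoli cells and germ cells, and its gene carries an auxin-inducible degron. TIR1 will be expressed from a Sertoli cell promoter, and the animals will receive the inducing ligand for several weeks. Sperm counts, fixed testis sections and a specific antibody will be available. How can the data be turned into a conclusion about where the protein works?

The usual first move is to credit any fall in sperm count to Sertoli cells. But the count responds to protein loss wherever it occurs. For small changes, write:

Change in count ≈ a × Sertoli loss + b × germ cell loss.

Both sensitivities, a and b, are unknown, so one count cannot separate the terms. The change can be assigned to the first only if the second is shown to be negligible.

That condition can fail in C. elegans, where prolonged auxin with the nominally somatic eft-3p::TIR1 driver can deplete germline protein. Results differ between labs, and for mice this is a risk to check rather than an established effect.

Immunostain sections at the actual dose and duration, comparing germ cells of matching stages. For each cell type, calculate:

Loss = 1 − (treated signal − background)/(reference signal − background).

Use tagged mice lacking TIR1 as the reference, and stain untreated driver mice to detect ligand-independent loss.

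If Sertoli loss is substantial and germ cell loss is near zero, accept the somatic reading. Otherwise, withhold it until another driver or shorter treatment lowers counts while measurably sparing germ cells.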